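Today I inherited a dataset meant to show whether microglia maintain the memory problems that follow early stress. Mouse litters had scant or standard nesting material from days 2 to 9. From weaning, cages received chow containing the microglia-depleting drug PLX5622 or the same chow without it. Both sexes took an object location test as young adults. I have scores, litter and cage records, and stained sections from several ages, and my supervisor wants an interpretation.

My first thought is whether the controls represent stress alone. That becomes doubtful when newborns are depleted with injected clodronate liposomes. Empty liposomes can alter microglia, and anesthesia and injection add challenges of their own, so a deficit in stressed controls might depend on the combination. Such a design needs saline and uninjected groups under both rearing conditions.

These mice got their drug in food. The controls ate the matching base diet and had no liposomes, needle or anesthetic. They are already uninjected animals, and a saline group would control for something that never happened. The ordinary two-by-two analysis is right.

First, I will count microglia in the sections to confirm that the drug depleted them under both nesting conditions and to see how long depletion lasted.

Second, I will model the scores with rearing, diet, sex and their interactions, including litter and cage as random effects, since those were the units assigned to rearing and diet.

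Third, I will calculate the scant-nesting mean minus the standard-nesting mean for each diet and sex. The value on plain chow tells me whether there is a stress deficit to explain.

Fourth, I will subtract the plain-chow effect from the drug-chow effect and report that contrast with its 95% confidence interval. With higher scores meaning better memory, a positive value means the deficit shrank. Significance on one diet and its absence on the other would not establish this.

Fifth, I will compare diets among the normally reared mice. If depletion lowers their scores, the gap could close without the stressed mice improving at all.

If plain-chow mice show a deficit and depletion narrows it by improving the stressed group, I will write that the data support a role for microglia in maintaining it after weaning, with the routine caveat that this drug also affects some other macrophages. I can start with the groups we have.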